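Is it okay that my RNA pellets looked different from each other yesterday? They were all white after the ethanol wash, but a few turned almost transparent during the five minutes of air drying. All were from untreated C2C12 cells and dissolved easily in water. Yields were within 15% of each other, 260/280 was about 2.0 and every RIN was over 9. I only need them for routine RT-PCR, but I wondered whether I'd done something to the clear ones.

Yes, that's normal, and you haven't harmed the clear ones. RNA pellets often go from white to glassy as the ethanol and water evaporate. Tubes dry at slightly different rates depending on how much liquid was left behind and how the pellet is spread on the wall, so a mixture of appearances after five minutes is expected.

The only real concern with a clear pellet is overdrying, which makes it hard to dissolve. Yours dissolved easily and gave similar yields, so that didn't happen. With a 260/280 of about 2.0 and RINs above 9, they are all more than good enough for routine RT-PCR.

Go ahead with your usual reverse transcription, using the same input for every sample, typically 500 ng to 1 µg in 20 µl, and the usual no-RT control. Store the rest at −80°C, in aliquots if you'll return to it often.

For more even drying next time, spin briefly after removing the wash and take off the last drop with a fine tip. Add water once there is no visible liquid and the pellet's edges start to clear. It helps to point the tube hinges outwards in the centrifuge, so you know where the pellet is even when you can no longer see it.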